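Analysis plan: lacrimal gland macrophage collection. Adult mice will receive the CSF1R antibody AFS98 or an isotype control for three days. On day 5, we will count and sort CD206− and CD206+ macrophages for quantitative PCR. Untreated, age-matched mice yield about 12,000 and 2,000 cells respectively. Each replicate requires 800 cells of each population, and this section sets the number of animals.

Brief blockade can deplete subsets unequally, so either population could limit yield. Submandibular CD206+ results range from relative sparing to marked loss between labs, for untested reasons, and may not transfer to lacrimal tissue.

For each subset, we will calculate mice as required cells × safety factor ÷ (baseline × retained fraction), round up, and adopt the larger answer. Assuming 0.1 retention for both and a safety factor of 1.5 gives six mice per replicate. Before finalizing, we will pilot our regimen against isotype, count each subset per gland, and confirm losses in sections.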